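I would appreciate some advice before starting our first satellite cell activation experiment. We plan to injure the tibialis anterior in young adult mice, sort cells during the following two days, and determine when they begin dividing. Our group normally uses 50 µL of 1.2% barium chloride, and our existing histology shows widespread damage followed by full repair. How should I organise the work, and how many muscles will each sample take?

The most useful change is to reduce your injection to 10 µL. Barium chloride does not spare satellite cells, and you should expect about half to be lost by 18 hours even at that dose. With 50 µL, the loss is much heavier and division comes later, so you would get poor yields and underestimate the speed of activation. Proliferation catches up by around day four, which is why your repair histology looks fine.

Begin by anaesthetising the mice and providing analgesia. Load 10 µL of 1.2% solution into a microsyringe with a 30-gauge needle, enter along the muscle's long axis, and dispense over about ten seconds as you withdraw. Pause before the tip comes out. Keep the volume identical across injured groups.

Next, collect a pilot at 18 and 48 hours, including uninjured mice. Record total satellite cells per muscle, and divide the injured count by the uninjured count to obtain the fraction remaining.

Check that figure on Pax7-stained sections, which do not depend on digestion. Between a third and a half should be left at 18 hours, and a much lower value should prompt a review of delivery. Look along the whole muscle for spared regions too, since their quiescent cells will dilute your sample. If you find any, work on placement before considering more liquid.

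Then divide your cell requirement by a low-end pilot yield. A sensible provisional figure is 1,800 per muscle, so a 9,000-cell sample would take five muscles.

When analysing, anticipate about one cell in five being Ki67-positive over the first two days, rising to about half by day four. This shows cycling rather than finished division. Present counts with the percentages, as your kinetics apply only to survivors.

These expectations rest on limited evidence in young mice, and neither the volume nor the injection technique has been optimised, so let your pilot set the final numbers.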